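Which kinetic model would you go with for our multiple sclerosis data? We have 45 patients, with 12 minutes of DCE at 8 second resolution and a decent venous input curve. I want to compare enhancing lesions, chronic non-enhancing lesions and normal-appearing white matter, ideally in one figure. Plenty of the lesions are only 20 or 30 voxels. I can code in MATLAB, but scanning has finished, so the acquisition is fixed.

I'd use Patlak for all three tissues. With only two parameters, Ktrans and vp, it stays stable at the low leakage of chronic lesions and normal-appearing white matter. Its weakness is ignoring backflux, so it can underestimate Ktrans in enhancing lesions.

- Convert signal to concentration using baseline T1 maps, or tissue-specific literature values if you have none. Divide the venous curve by (1 minus haematocrit).
- Fit each lesion's mean curve, because voxelwise fits will be noisy. Keep masks clear of veins and CSF.
- In MATLAB, use `[cumtrapz(t,Cp) Cp]\Ct` with column vectors and time in minutes. Drop roughly the first minute after bolus arrival from the fit to limit flow effects, but keep it in the integral.
- Retain negative estimates, since removing them biases the means upwards.

If enhancing lesions' Patlak plots bend downwards, fit extended Tofts to those and report it as a sensitivity analysis. Should that be unstable, shorten their Patlak window to about five minutes. Extended Tofts would overfit the other tissues, where even scanner drift can rival the leakage.

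For the figure, plot one point per patient per tissue, joined by lines, with an inset for the two low-leakage tissues. Compare them using a mixed model with a random intercept for patient, allowing unequal variances.

Ktrans combines permeability and vessel surface, so report vp too, checking its direction in lesions, as it can go either way. Compare the two low-leakage tissues with and without vp as a covariate. A difference that disappears doesn't rule out leakier vessels, since vp measures volume rather than surface.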